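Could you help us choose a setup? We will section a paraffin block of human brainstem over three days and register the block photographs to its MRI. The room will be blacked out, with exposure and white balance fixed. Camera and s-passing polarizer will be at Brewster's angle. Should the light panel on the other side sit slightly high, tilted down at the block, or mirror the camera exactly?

Changing daylight is the usual fear in a three-day run, but your blackout removes it.

I would think instead about making the specimen act as a mirror. An image formed that way tends to show polish and scratches, probably because the reflection outshines whatever light the specimen sends back from just inside. Your scratches are blade tracks in wax, and the weaker signal is the difference between tracts and nuclei. Mirroring the camera exactly would leave the registration with prominent lines that the MRI lacks, and few internal landmarks that it shares.

Put the panel slightly high. Shifting the light a few degrees off Brewster's angle brings the anatomy back, with the polarizer still fitted and the camera unmoved. Before the run, expose gray and white matter together and step through several heights. Stop at the best contrast you can get before tissue below the face becomes noticeable, and put up with leftover tracks, since removing them all by angle contaminates the image with depth. Hold that position for all three days. Label tracts from their location, because they may change from darker to lighter than the nuclei, or the reverse.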